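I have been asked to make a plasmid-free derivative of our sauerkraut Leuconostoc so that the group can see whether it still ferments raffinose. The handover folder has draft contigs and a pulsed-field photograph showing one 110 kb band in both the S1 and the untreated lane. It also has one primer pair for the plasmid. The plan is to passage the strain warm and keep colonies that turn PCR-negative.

The band's unchanged position catches my eye, because it only establishes a minimum of one plasmid. A similarly sized circle could stay in the untreated well, join the band after S1, and persist in my supposedly cured colonies. I'll first hybridize both parental lanes, including wells, with probes unique to each candidate replicon. Signal moving from well to band identifies a retained circle. Since other circles migrate untreated, I'll also cut once, far from any putative ends, expecting one full-length piece if circular and two shorter pieces if linear. Then every confirmed replicon gets its own screening PCR.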